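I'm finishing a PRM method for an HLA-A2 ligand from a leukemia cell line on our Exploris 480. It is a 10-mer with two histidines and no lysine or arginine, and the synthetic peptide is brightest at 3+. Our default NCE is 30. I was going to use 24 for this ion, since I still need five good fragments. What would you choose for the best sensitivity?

I would start near 16. Your charge exceeds the Arg, Lys and His count, and the surplus proton probably makes the backbone cleave readily. Five specific fragments can already be strong at half the default, whereas 24 may destroy the longer ones. Such an ion can peak ten units below its 2+ form, though that figure is only loosely supported. Check by infusing the standard and stepping from NCE 4 to 42 in twos. Among fragments of three or more residues, maximize the fifth strongest one's absolute intensity, even if precursor remains.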